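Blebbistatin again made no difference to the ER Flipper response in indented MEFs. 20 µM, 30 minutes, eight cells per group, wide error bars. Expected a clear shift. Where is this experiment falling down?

I'd suspect the blebbistatin first. Blue light, including the roughly 488 nm used for Flipper, inactivates it and makes it phototoxic. It also fluoresces and can precipitate at 20 µM, contaminating the lifetime fit. Switch to para-aminoblebbistatin at 20 to 50 µM for 30 minutes and keep it present during imaging, with matched DMSO controls. Y-27632 at 10 µM is a good independent check.

The next problem is power, since eight cells per group only reliably detects a shift of about 1.5 standard deviations. Subtract each cell's own baseline and aim for 25 to 30 cells per group across at least three days, treating day as a block. Measure the nuclear rim separately, as whole-ER averages dilute local responses.

The stimulus may also differ. Treated cells are softer, so the same force indents them further and could mask a reduced response. Match depth instead. A pyramidal tip pressed deep into the nucleus may also hide cytoskeletal drug effects, as it loads the ER broadly and seems to stress the cell again on withdrawal. If you use one, analyse frames before and after retraction separately and compare with a sharpened cylinder, which loads more locally.

Before repeating, image unstained cells with your current blebbistatin at the usual settings to reveal any drug fluorescence. Then stain treated and control dishes with phalloidin. If central stress fibres persist without illumination, replace the stock.

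If the photostable drug works and hypotonic shock shifts the lifetime, yet the indentation response is unchanged, the result may be real. Indentation can stretch the envelope without myosin, so compare resting lifetimes too.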